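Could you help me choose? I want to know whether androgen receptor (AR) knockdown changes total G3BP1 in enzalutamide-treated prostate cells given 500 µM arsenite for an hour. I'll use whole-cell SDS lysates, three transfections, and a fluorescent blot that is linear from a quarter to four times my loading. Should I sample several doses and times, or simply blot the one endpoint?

Blot the endpoint. A normal result after heavy stress can be deceptive when the readout has topped out, just as yeast can grow normally on a small share of their usual spliced product. Granule counts have this weakness: AR knockdown delays assembly with enzalutamide and 20 µM arsenite, yet looks normal by 75 minutes or above 100 µM, where stress probably overrides its effect.

Your measurement has no such plateau. Within the blot's linear range, half as much G3BP1 gives half the signal, whether or not it was in granules. Harvest knockdown and control together at one hour, load equal amounts, normalise to total protein, and report the ratio with its confidence interval across the three transfections.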